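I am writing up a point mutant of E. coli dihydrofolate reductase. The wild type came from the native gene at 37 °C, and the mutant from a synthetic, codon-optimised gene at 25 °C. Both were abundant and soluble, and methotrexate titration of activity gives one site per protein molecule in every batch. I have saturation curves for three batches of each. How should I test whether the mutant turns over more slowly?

Calculate kcat = Vmax/[active sites] for every batch, then compare the two groups with a t-test on log kcat. Report the ratio and its confidence interval.

Different codons and growth temperatures would worry me for an enzyme that struggles to fold, where they can move apparent kcat severalfold despite affinity purification. You would then need to remake the pair under matching conditions. Your reductase folds readily, however, and your titrations show that the batches are fully active. Use the data you have, and read a clear drop as an effect of the mutation.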